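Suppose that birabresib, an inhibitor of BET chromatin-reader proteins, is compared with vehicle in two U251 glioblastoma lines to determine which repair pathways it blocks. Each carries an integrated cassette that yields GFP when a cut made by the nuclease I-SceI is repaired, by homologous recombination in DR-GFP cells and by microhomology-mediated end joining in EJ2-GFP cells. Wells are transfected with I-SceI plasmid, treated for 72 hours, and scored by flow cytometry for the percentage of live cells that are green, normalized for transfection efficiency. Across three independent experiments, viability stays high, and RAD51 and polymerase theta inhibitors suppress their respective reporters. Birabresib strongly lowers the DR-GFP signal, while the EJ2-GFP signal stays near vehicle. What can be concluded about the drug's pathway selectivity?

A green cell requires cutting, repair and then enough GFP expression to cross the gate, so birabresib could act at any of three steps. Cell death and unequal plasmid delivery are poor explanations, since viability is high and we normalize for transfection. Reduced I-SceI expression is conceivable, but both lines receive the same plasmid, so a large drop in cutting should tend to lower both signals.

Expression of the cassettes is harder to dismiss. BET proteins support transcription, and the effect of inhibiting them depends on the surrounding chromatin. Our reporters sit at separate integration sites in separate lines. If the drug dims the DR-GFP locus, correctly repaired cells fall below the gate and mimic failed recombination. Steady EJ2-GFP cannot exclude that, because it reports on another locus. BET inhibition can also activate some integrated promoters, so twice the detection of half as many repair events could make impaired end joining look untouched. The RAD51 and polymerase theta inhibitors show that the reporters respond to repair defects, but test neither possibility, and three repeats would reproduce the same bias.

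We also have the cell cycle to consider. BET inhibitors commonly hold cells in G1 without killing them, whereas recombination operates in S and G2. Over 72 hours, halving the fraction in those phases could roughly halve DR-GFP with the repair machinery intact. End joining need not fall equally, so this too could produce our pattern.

One assumption remains untested, which is that every green cell owes its color to I-SceI. All our wells received the nuclease, so we have never seen what the drug does alone. If repair fell from 1 percent to 0.4 percent while background rose by 0.6 points, strong inhibition would vanish from the readout.

The design shows only that this is possible. That birabresib can actually turn EJ2-GFP cells green without nuclease is something that had to be shown by experiment. The mechanism is unknown, and the evidence extends no further than this drug and reporter.

We can conclude that the DR-GFP signal falls, consistent with impaired recombination, but we can be confident that sparing of end joining has not been shown. We should treat both lines with drug or vehicle for 72 hours, with and without I-SceI. If background rises, we should remeasure at 24 hours using pre-cut, non-replicating reporter plasmids, with intact reporters to correct for expression and a cell cycle profile to exclude arrest.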